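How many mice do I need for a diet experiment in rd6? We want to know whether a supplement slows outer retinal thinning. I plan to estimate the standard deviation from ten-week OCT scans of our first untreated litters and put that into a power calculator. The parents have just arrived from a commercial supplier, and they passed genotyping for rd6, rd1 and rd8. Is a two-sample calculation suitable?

Thickness data from supplier-derived rd6 litters can mix two diseases, because the stock may carry *Pde6b* rd10, which rd1 assays miss. About a quarter of pups from two carriers are homozygous and can lack an outer nuclear layer by six weeks, greatly inflating your standard deviation. How often stocks carry it is unknown, so check yours. Sequence each parent's exon 13 for c.1678C>T and replace carriers. Add OCT at four and six weeks to catch severe thinning from untested causes. Then run your two-sample calculation on the clean litters.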